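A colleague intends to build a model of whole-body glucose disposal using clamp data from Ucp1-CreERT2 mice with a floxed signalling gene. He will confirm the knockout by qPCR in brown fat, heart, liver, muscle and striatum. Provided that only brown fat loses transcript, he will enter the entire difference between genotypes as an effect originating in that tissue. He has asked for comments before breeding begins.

The qPCR will measure transcript loss well, but it cannot justify assigning the whole difference to brown fat. His list omits the choroid plexus, where this driver and the Ai9 reporter can yield a small fraction of recombined cells. Whether his gene would be deleted there is unsettled, and his model currently assumes that it is not.

He should add an Ai9 cross now, matched for age, housing and induction, with Cre-negative and uninduced controls. A broad fluorescence survey, followed by sectioning, is a serviceable way to find extra sites, and he should name each one.

Most important for the model is genomic PCR for his recombined allele in choroid plexus from several treated littermates of each genotype. He should dissect it ahead of brown fat and verify by dilution that detection reaches below the reporter-positive fraction. A negative result supports "no detectable deletion", stated alongside the reporter signal. If a Cre-dependent product appears and the gene could influence glucose disposal from there, he should try an independent driver before fixing the brown fat term.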